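A measurement that accepts several contributors flatters whichever one it is named for. Bacterial protein injected into cultured cells, for example, is often estimated as whatever survives an external protease. Engulfed bacteria protect their protein too, so a cell line that seems to receive more may simply swallow more bacteria.

Alginate yield from seaweed is often estimated by weighing what calcium precipitates. With mild extracts, that solid includes much else, and only analysis of its sugars shows how much is alginate. Neither error is cured by more replicates.

**Worked case**

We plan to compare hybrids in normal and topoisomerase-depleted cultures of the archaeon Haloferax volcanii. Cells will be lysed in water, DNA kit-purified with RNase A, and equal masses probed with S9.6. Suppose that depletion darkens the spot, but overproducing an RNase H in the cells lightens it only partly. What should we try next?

Here too, everything retained is being booked to one account, so the amount may be too high. The extra contributor to suspect, like the sheltered protein or unwanted solids, is double-stranded RNA, which binds S9.6 and can withstand RNase A. The remaining spot could be mistaken for stubborn hybrids.

Stronger overproduction is tempting, but even complete rescue would prove little. In E. coli, the RNA signal itself can climb in the R-loop-prone mutant and subside when RNase HI is overproduced. Whether Haloferax behaves similarly needs testing.

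Analyse the spot's composition next. From every culture, prepare three 300 ng aliquots: mock-treated, with about 2 units of RNase III, and with RNase III plus RNase H. Incubate for three hours at 37°C, repurify and spot equally. If the double digest isn't nearly blank, digest longer. Accept as hybrid only what survives RNase III and disappears with RNase H.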